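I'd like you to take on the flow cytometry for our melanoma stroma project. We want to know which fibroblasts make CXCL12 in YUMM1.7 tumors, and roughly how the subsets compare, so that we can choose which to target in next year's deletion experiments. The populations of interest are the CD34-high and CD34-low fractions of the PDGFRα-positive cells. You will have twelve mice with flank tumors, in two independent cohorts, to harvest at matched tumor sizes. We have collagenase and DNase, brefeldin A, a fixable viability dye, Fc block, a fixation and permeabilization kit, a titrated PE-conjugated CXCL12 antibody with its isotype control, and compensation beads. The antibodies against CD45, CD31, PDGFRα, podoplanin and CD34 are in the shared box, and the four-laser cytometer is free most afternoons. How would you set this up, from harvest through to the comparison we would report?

For a fibroblast that makes CXCL12 to stain, it has to survive digestion, keep its markers and still contain the chemokine when I fix it. The last of these worries me most. CXCL12 is continuously secreted, so cells could export much of their small internal pool during a warm digest. Adding brefeldin A only afterward would mean rebuilding that pool in culture, where the subsets may drift from their behavior in the tumor.

CXCL12 also binds surface heparan sulfate, so a positive cell may have collected it from a neighbor. I don't know how much bound protein survives digestion, but it could point us toward deleting the gene in the wrong population, and an isotype cannot reveal that.

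Marker loss concerns me less, since these epitopes generally tolerate a moderate collagenase digest. Tumor cells could enter the CD34-low gate, though requiring both PDGFRα and podoplanin should limit that. Differences in autofluorescence are manageable by reading each subset against its own isotype background.

I'll harvest at matched sizes and keep brefeldin A present from mincing through a roughly 40-minute collagenase and DNase digest at 37°C and on until fixation. After filtering, I'll apply viability dye, Fc block and surface antibodies, then fix, permeabilize and split for CXCL12 or isotype. On the first tumors I'll also stain an unpermeabilized aliquot, and interpret a subset difference as production only if surface signal cannot explain it. With bead compensation and fixed settings, I'll gate live, single, CD45-negative, CD31-negative cells positive for PDGFRα and podoplanin, then divide them by CD34. I'll report background-subtracted median PE intensity, paired within each of the twelve mice and shown by cohort, alongside percent positive and subset abundance, so we can distinguish the brightest producers from the most numerous.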